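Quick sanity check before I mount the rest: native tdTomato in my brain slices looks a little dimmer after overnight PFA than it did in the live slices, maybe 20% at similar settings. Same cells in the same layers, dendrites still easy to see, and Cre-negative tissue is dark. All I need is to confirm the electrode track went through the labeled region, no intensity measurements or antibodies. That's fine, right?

Yes, that's fine, so go ahead and mount the rest. A modest drop in native tdTomato fluorescence after PFA is normal. You have the same labeling pattern, visible dendrites and dark Cre-negative tissue, which is plenty for placing an electrode track.

Rinse the slices in PBS and use an aqueous antifade medium, with a spacer if they're thick so the coverslip doesn't distort the track. Mount them with the recorded side toward the coverslip, and store them dark at 4°C. A low-magnification tdTomato image with a matching brightfield view should document it nicely, since the track is often easier to see in transmitted light.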